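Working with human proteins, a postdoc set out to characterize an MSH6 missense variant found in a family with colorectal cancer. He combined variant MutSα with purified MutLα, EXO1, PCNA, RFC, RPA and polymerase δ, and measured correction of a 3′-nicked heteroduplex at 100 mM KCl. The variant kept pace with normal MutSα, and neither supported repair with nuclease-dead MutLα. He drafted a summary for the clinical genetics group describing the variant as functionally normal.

That summary should wait. His control shows that repair uses the MutLα endonuclease, but leaves open whether the variant activates it normally. With yeast proteins, 100 mM KCl can fully conceal an activation defect that is plain at 140 mM. The evidence is slim and may not transfer exactly to human proteins, so he needs to check in his own system.

He should begin by accounting for all the salt. At each stage, the total equals Σ(salt concentration of an addition × its volume)/reaction volume. Protein stocks may supply tens of millimolar, so every tube must be balanced to the same figure.

Next, he should confirm that leaving out MutLα nearly eliminates repair, since surplus exonuclease can bypass it on a circle. The yeast starting point is 0.2 nM Exo1 with 5 nM DNA. The yeast preincubation can also be adapted. It holds DNA, both mismatch repair complexes, PCNA and RFC for ten minutes at 30 °C with ATP, 4–5 mM magnesium and 0.5 mM manganese before the other proteins go in. Divalent metal is essential, though the value of manganese may vary between preparations.

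The decisive step is to assay variant and normal MutSα together at 100 and at 140 mM total KCl. Should the normal protein lose activity, he should step down to the highest concentration it fully tolerates. He should then use those exact totals for thirty-minute nicking reactions without EXO1, RPA or polymerase, probing the nicked strand after denaturing separation. This can catch partial defects that a long repair incubation obscures.

Across three or more experiments, he should report (variant − background)/(normal − background) beside each concentration. A drop at higher salt marks a salt-sensitive defect. Conflicting assays call for more salt in the passing one and less in the failing one, to see whether both switch. Even a clean pass needs a cell-based test, because salt cannot be trusted to expose functions the assay does not require.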